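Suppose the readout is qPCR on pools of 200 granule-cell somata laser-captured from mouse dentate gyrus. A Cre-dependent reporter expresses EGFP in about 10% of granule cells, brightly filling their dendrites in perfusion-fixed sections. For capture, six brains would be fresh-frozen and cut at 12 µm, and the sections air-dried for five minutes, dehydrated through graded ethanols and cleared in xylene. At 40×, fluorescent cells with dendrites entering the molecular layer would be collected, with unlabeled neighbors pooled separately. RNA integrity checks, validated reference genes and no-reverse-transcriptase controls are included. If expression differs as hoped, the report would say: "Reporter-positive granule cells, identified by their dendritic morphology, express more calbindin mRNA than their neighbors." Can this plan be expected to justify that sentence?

RNA quality, normalization and genomic DNA are covered. Granule cells are tightly packed, so I expect some neighboring material in each capture, but that should mostly shrink a difference. Cutting at 12 µm will truncate many dendrites, though some proximal ones should stay in plane.

The sentence still requires me to see those dendrites at capture, and the bright filling was observed in perfusion-fixed tissue. There, crosslinks hold EGFP in place. A cell-filling EGFP is presumably soluble, and in fresh-frozen tissue nothing anchors it. Freezing and cutting rupture membranes, so it can spread as soon as the section thaws onto the slide. Air-drying won't crosslink it, and the water in the lower ethanols can wash it out. Absolute ethanol and xylene then remove the water that supports its fluorescent structure.

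So I expect faint or smeared signal, with thin dendrites lost first. Could I settle for any somata that still glow? That abandons the morphological criterion, and leaked EGFP could blur which cell was positive. Cells that lost their signal could also enter the unlabeled pool. None of the qPCR controls would reveal this. Skipping the solvents wouldn't prevent leakage at thawing, so the protein needs anchoring before freezing.

Fixation has its own cost, since it crosslinks RNA, but proteinase K digestion, crosslink reversal and short amplicons should make 200-cell pools workable.

As written, I don't expect the plan to justify the sentence. I would switch to brief paraformaldehyde perfusion, RNase-free cryoprotection and capture without ethanol or xylene, using an extraction suited to fixed tissue. Before committing six brains, I would take one through the whole procedure to confirm that dendrites are visible on the capture microscope and that the captured pools amplify reliably.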